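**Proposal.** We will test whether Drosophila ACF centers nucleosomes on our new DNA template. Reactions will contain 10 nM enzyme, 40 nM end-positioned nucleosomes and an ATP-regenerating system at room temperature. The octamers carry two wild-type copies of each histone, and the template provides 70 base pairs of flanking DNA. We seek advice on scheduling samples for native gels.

**Review.** Running out of ATP is the obvious concern, but the regenerating system covers that.

More interesting is that a final state will be inferred from a reaction with little catalyst, where a slow step can go unseen. Three-day carboplatin assays can similarly hide resistance, probably because doomed cancer cells have yet to die. With scarce ACF, a nucleosome whose only intact acidic patch faces the flanking DNA lingers at the center, then moves toward the far end over days.

That error requires an onward journey, driven by unequal patches. Your octamers are symmetric, so the center is their expected destination. Use an ordinary course of 0, 1, 4, 16, 60 and 120 minutes with the customary no-ATP lane, and report the centered fraction once it levels off.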